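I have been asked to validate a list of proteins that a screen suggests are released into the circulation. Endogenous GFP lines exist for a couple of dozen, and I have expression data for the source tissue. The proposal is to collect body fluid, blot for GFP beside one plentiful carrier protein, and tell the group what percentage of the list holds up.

That percentage needs a benchmark, because even a perfect list might lose half or more to disturbed secretion, tag removal and background. The carrier only tells me that the blot ran. Evidence on the size of the loss is sparse, so I must measure it here.

My priority is to obtain five or more independently established circulating proteins, tagged like the candidates and similarly varied in abundance, size and processing. Everything gets identical handling, including an untagged line and an intracellular GFP line. I will score only repeatable bands of the expected size that exceed background and leakage.

Known proteins that stay blank must remain in my count. Detecting k of n gives sensitivity s = k/n, which I will report with a 95% Wilson interval, and a false-negative rate of 1 − s. If all N candidates circulate, I expect about N × s detections. Far fewer would suggest false candidates or overly easy controls, while a match would validate none of the blanks.

I cannot assume expression explains the misses, so I will compare transcript levels of detected and undetected lines by Mann–Whitney test. Important blanks will go on to enrichment.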